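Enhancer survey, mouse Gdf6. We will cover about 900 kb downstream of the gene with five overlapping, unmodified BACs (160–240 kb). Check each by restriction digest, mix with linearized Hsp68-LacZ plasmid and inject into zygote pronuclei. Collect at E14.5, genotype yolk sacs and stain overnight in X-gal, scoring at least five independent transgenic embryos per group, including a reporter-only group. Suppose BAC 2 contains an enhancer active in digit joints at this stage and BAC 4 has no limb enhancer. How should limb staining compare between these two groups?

BAC 2 embryos should show reproducible blue stripes across the developing digit joints. BAC 4 embryos should resemble the reporter-only group, with no consistent limb pattern.

The Hsp68 minimal promoter has little activity alone, so its expression depends on nearby enhancers. Injecting the reporter and BAC separately might seem to leave the promoter out of their reach, but that would require the two to integrate at different sites most of the time. DNA molecules injected together into a pronucleus usually join into mixed arrays and integrate at a single locus. Reporter copies therefore end up linked to BAC copies, typically within a couple of hundred kilobases of the enhancer, a distance over which developmental enhancers routinely act.

An occasional embryo will carry only the reporter or an incomplete BAC, so some BAC 2 transgenics may lack stripes. Genotyping the yolk sacs for both LacZ and the BAC vector identifies those that received both. Other embryos, in any group, may stain because the array landed near a genomic enhancer, but those patterns differ between integrations and are very unlikely to mark the same joints repeatedly.

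With at least five independent embryos per group, expect the same joint pattern, at varying intensity, in several BAC 2 embryos and no recurring limb pattern with BAC 4. That result places an E14.5 digit joint enhancer within the BAC 2 interval.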